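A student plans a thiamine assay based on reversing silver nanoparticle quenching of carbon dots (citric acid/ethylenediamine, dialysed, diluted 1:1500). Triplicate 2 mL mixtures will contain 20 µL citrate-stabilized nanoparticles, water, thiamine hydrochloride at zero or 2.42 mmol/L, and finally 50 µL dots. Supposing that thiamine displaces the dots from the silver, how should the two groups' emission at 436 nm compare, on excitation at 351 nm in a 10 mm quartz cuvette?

Without thiamine, dots associated with the silver are quenched. If thiamine takes their place on the surface, the released dots regain their fluorescence. Both groups contain the same amounts of dots and silver, so recovery should distinguish them.

Could thiamine change the signal directly? It absorbs mainly below 300 nm and is essentially non-fluorescent unless oxidized to thiochrome, which normally needs alkali and an oxidant. It should therefore neither screen the light at 351 or 436 nm nor add emission of its own. The hydrochloride will bring unbuffered water to roughly pH 4, and this acidity, or collisions with thiamine, may dim the dots somewhat. That pushes against recovery, so it would not mimic it. To reverse the comparison, the dimming would have to outweigh the entire gain from displacement, which is unlikely if the silver quenches strongly, as this type of assay requires.

The mixtures with 2.42 mmol/L thiamine should therefore emit more strongly at 436 nm than those without it, although recovery may be incomplete.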